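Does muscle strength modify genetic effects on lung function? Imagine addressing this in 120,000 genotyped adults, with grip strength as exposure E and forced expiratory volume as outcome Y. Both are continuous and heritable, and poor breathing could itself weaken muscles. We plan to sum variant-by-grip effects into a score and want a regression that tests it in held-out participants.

Grip has genetic effects of its own, which lung function could modify. Write that case as E = a + c·gY + noise, with genetic values a and g. The relation between Y and E then depends on g, so the interaction score S_int picks up g. Consequently, S_int×E contains roughly g²Y. Since g² has a positive mean, this covaries with Y, and a sizeable reverse interaction produces false positives.

Grip's additive polygenic score, S_E, estimates a and omits gY. With S_add as lung function's additive score, the model becomes

Y ~ S_add + E + S_int + S_int×S_E + covariates.

Train all three scores in 80% of participants and test the product in the rest. Repeat with the traits interchanged, correcting for both tests. One significant result points toward a direction but cannot exclude the other.

The derivation does not supply power, so simulate null, forward and reverse cases with matching traits on these genotypes. We will present grip as the likely modifier only if its test alone passes and simulations show about 5% false positives and useful power both ways.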